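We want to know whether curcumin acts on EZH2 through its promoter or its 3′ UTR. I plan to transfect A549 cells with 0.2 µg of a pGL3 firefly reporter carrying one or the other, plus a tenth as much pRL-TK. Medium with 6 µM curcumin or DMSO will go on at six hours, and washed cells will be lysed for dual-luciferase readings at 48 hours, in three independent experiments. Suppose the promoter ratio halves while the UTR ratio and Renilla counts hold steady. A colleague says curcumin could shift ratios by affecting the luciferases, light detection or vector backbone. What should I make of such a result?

Both reporters make the same firefly enzyme, share most of their pGL3 backbone and are normalized to the same Renilla plasmid. If curcumin inhibited firefly luciferase, absorbed its light or acted through shared vector sequences, the UTR ratio should fall too. It stays steady, so your experiment already contains a good check on your colleague's concern. Steady Renilla counts also exclude a rising denominator as the explanation and argue against cell loss or a general drop in expression. Washing removes most of the 6 µM curcumin before lysis, leaving far too little colour to absorb half the signal, and any absorption would affect both constructs.

Provided the halving is consistent across your three experiments, take it at face value. Curcumin reduces the activity of the cloned EZH2 promoter by about half in A549 cells, with no detectable effect through the 3′ UTR at this dose and time. That supports regulation at the transcriptional level, whether direct or through upstream factors, and promoter deletions would be the natural way to locate the responsive region.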